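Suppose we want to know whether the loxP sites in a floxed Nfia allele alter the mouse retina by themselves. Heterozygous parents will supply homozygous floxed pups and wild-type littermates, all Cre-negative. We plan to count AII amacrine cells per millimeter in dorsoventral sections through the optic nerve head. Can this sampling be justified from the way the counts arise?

Match section position between genotypes. A count reflects both location and local genotype, so holding location fixed isolates genotype.

The plane matters further when genotype varies across the tissue. Rx-cre produces that situation, eliminating NFIA from large nasal areas while sparing scattered cells elsewhere, including the remaining AII cells. Central dorsoventral sections then miss the fullest deletion, so one tracks the nasal side and stains survivors for NFIA.

These mice have no Cre. Nothing is deleted, and each animal's cells all carry the same alleles. It follows that matched dorsoventral sections serve, so cut them as planned.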